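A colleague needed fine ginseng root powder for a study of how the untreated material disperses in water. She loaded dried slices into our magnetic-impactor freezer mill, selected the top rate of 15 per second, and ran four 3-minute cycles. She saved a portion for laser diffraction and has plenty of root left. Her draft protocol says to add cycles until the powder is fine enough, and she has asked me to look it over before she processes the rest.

The draft needs a rate comparison before any cycles are added. It assumes that more impacts mean smaller particles, but in this kind of mill, size can fall and then rise again as the rate increases. Full speed may give roughly double the diameter obtainable at a moderate setting. Further cycles can then leave the size unchanged or even increase it.

I recommend milling equal, fresh loads at 8, 10, 12 and 15 per second. Each should receive 5 minutes of precooling and four 3-minute cycles separated by 1-minute rests. She should choose the rate with the lowest D[3,2], calculated as 1/Σ(vᵢ/dᵢ) from the volume fraction vᵢ at each diameter dᵢ, and check the 90th-percentile diameter for leftover coarse pieces.

Only then should she vary cycle length, keeping the shortest that reaches the plateau. Separate loads at the winning rate and on either side will show whether the ranking holds. That check matters because the evidence for an intermediate optimum is narrow, and her root and loading may behave differently.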